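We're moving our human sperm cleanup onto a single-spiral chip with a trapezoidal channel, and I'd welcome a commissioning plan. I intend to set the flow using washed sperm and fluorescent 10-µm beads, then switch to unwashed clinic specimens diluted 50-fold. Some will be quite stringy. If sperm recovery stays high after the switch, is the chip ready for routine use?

You also need to know where the beads go. In a double-spiral chip, highly viscous unwashed human semen sends most 10-µm beads out with the sperm on the first pass, even at 50-fold dilution. Sperm focus as usual, so their recovery gives no warning, and neither does tuning on washed cells. In that design, recirculating the sperm fraction brings separation back after one or two passes, and four remove nearly all the beads.

Neither the failure nor the rescue is established for your geometry, so commission it as follows.

1. Let specimens liquefy and measure the thread each forms when dripped. Up to 2 cm is low viscosity, 2–4 cm is intermediate, and over 4 cm is high.

2. Take a spare aliquot of the most viscous specimen and bring it to working dilution. Spike it with fluorescent beads, and spike plain medium likewise.

3. Run each once at the same flow. For each run, divide the number of beads at the sperm outlet by the number collected from all outlets. A much larger fraction with semen shows that your chip is affected.

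4. If it is, try recirculation. Keep the sperm output, discard the large-particle output, and reload the kept fluid, for about four passes altogether. The double spiral uses 2 mL/min per channel, but use the working flow you set for your own channel.

5. Load enough to remain above your dead volume throughout. In the double spiral, 50 mL falls to about 3 mL over four passes. Work out your figure from your outlet split.

6. Count sperm and beads after every pass, relative to the starting numbers, and don't abandon the series because the early counts look bad.

If the beads clear and most sperm remain, write recirculation into your procedure for viscous specimens.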